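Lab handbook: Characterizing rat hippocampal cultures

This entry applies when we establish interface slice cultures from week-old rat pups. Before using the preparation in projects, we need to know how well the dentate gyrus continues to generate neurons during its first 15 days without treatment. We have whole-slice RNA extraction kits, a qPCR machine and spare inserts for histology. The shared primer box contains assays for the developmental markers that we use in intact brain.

1. Measure DCX, adding Hes5 when yield permits. Do not rely on NeuroD1, despite its stage specificity in vivo. In mouse cultures its bulk message can persist near baseline for two weeks while granule cell production sinks to about a tenth.

2. Freeze pools of four to six slices at dissection and around days 1, 3, 7 and 15. The dissection sample is essential because the decline starts early.

3. Express results as 100 × 2^−(ΔCt − mean day 0 ΔCt), where ΔCt is target Ct minus reference Ct. This gives the percentage of starting expression, which falls less than neuron production does.

4. Treat mouse values only as a guide, because their support is narrow and rats may differ. Both recommended transcripts lose about half by day 3 and settle at 20–30%.

5. Validate in rat sister slices with 48-hour BrdU pulses starting on day 0 or 7, each followed by 14 more days of culture. Count BrdU/Prox1 cells per dentate area, since this measures new granule cells directly. Reject transcripts that miss a fall in these counts.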